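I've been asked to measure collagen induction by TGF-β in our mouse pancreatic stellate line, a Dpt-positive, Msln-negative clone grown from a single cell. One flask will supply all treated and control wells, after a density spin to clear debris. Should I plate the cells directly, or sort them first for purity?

Passage differences are the usual worry, but every well comes from the same flask. What gives me pause is calling a gradient fraction one cell type, because a selection rule also admits whatever else happens to satisfy it. The standard Listeria PCR lumps distinct serotypes together in that way, since they share a band pattern. Primary stellate preparations can likewise be about one-third mesothelial despite passing retinoid, EPCAM and CD45 checks. With those I'd stain for GPM6A and be ready to select on SCA1.

For that to happen, though, mesothelium has to enter the tube, and it comes in on the surface of the pancreas. My starting material descends from one fibroblast, so there is no second lineage for the spin to collect. I'll wash the cells, plate them directly and treat them.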